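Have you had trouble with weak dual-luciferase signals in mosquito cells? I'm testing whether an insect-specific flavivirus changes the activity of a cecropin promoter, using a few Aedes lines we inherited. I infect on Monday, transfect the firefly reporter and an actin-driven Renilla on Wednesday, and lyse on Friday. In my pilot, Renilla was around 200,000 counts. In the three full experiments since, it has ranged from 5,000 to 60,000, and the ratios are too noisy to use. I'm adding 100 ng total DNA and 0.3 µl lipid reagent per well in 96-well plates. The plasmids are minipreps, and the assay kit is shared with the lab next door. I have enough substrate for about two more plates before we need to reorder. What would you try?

My best bet is poor transfection, because cells infected on Monday may be overgrown by Wednesday. I'd check these in order:

- Seed for 70 to 80% confluence at transfection, using the pilot's line. Aedes lines differ considerably in how well they transfect.
- Replace the minipreps with endotoxin-free midipreps. Variable purity hurts transfection, and contaminating peptidoglycan can induce cecropin.
- Make the Renilla substrate fresh, since shared reagents may have been stored diluted or repeatedly thawed.
- Compare infected and mock Renilla for each line in your existing data. If only infected wells drop, check Friday's cells by microscopy and MTT, as these viruses can damage RNAi-deficient lines such as C6/36 by day four. Lower the MOI, transfect first or use an RNAi-competent line such as Aag2.

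Before spending substrate, use a GFP plasmid to compare two densities and 0.2, 0.3 and 0.5 µl lipid per 100 ng DNA. Then use about 24 wells to compare old and new DNA, with and without virus. Include frozen pilot lysate if you have any. Weak signal from that suggests the kit, while few green cells implicate transfection.

Lyse in 20 µl passive lysis buffer for 15 minutes with shaking, and aspirate gently beforehand, as these cells lift easily. Use white plates and the pilot's reader settings.

If it stays noisy, transfect one batch in bulk, then split and infect it so every well shares the same transfection. I'd reorder substrate now.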